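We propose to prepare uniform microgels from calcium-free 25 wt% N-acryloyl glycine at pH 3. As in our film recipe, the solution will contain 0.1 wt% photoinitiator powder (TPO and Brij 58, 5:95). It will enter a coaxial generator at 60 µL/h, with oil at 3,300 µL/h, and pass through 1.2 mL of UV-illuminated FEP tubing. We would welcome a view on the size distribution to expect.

Reviewers will probably ask whether the droplets have time to cure, but your coil gives over 20 minutes for a solution that gels in seconds as a film.

My concern is the transfer of a dose from a setting where excess is harmless to one with an additional step. Once a reagent has done its job, more of it can only act on something else, and the overall result may worsen. When RNA is captured on beads and digested there, for example, surplus beads add little capture and can cut the final signal, possibly by impeding the enzyme.

Your additional step is pinching off droplets, which no film test examines. The powder is 95% surfactant, and by lowering interfacial tension it probably moves the generator toward jetting. As written, I would expect small particles with a coefficient of variation of around 50% or worse, which defeats the aim of the proposal.

Please specify the lowest loading that gels reliably, found by tenfold dilutions on a photorheometer, or simply begin at 0.001 wt% of whole powder. For 10 g of feed, that is 100 mg of a stock made from 10 mg of powder and 10 g of water. Retain your monomer concentration and coil, since these allow so little initiator to give nearly complete conversion. Set a target of under 10% variation across 100 particles, and state that poor conversion by FTIR will prompt longer exposure before any increase in powder.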